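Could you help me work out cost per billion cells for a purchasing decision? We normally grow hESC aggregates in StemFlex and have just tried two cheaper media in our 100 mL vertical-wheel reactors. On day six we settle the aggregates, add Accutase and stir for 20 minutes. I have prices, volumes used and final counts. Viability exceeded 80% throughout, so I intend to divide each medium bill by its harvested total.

Before dividing, find out whether those totals represent what grew. A different medium can leave cells much more vulnerable to stirred dissociation, and half the culture may vanish with viability still above 80%. Viability describes only what reaches the counter, which excludes lysed cells and those tangled in DNA. You could reject a productive medium over a harvest problem, or buy one whose cultures fade after repeated passaging.

Set up a spare reactor for each candidate alongside StemFlex. On harvest day, keep the aggregates fully suspended, usually at 40–60 rpm, remove 3 mL and write down the remaining volume. Spin the sample down and incubate it in 1 mL Accutase at 37°C for 20 minutes. Flick at five-minute intervals, saving trituration for the end. Count in triplicate and divide by three to undo the concentration.

Now harvest each reactor. The liquid should become uniformly cloudy, so record any clearing, stringy material or surviving aggregates. Then calculate:

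Recovery (%) = 100 × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).

Let replicate StemFlex harvests define your acceptance limit, and investigate anything below it. If the unstirred sample yields far more after the same enzyme exposure, suspect shear ahead of overdigestion. Avoid stirring longer to clear clumps, because other cells may already be lysing. Compare a lower speed, gentle external dissociation and a range of Pluronic concentrations in the culture. Neither the shear explanation nor these fixes has been established, so measure recovery for each.

Cost a candidate only after its recovery, expansion and morphology stay steady through three or more reactor-to-reactor passages using the harvest you will adopt. Log cumulative expansion against time should be straight. Then divide the bill by the billions of viable cells that process delivers, and keep ordering StemFlex in the meantime.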